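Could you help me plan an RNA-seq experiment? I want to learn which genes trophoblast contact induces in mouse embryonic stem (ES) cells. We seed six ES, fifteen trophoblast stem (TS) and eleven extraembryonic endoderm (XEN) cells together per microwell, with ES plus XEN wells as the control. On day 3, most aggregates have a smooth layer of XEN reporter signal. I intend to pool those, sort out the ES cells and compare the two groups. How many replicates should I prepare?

Before choosing replicates, confirm that your ES cells touch TS. XEN binds ES more strongly than TS does, and eleven XEN cells may enclose the ES cluster first. You could end up sequencing two groups that both lack trophoblast contact. Waiting is unlikely to help, because sorting largely ends within 24 hours.

1. Keep ES and TS numbers fixed, and pilot four, five, eight and eleven XEN cells per well. Around five should leave room for TS to attach before XEN spreads over both compartments.
2. Stain all three lineages on days 1 and 3. Partial early coverage of ES is normal, whereas complete enclosure warns of excess XEN.
3. Choose the dose giving direct ES–TS contact inside a shared coat on day 3. Reports differ between laboratories and the threshold is uncertain, so let your pilot decide.
4. Collect structures by that criterion, using live lineage labels. Expect only about one in seven to qualify with wild-type cells.

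Then prepare at least three independent seedings, using the same XEN dose in the controls.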